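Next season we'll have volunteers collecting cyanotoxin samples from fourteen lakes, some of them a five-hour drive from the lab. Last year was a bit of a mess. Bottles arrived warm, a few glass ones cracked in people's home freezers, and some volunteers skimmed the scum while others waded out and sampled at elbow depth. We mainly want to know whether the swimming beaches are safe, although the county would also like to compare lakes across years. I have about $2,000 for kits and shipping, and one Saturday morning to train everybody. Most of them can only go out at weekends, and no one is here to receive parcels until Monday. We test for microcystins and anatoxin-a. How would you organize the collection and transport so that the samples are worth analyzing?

I'd have everyone sample the same way at the weekend, freeze the bottles at home, and ship overnight on Monday for Tuesday delivery. That avoids parcels warming in a depot.

1. Fix one station at each beach. Collect every two weeks, at about the same time of morning, in knee-deep water about 15 cm below the surface. Use only these routine samples for the county's comparisons.
2. When scum is present, take a second, separately labeled sample and a photograph, since this represents the worst exposure for children and dogs.
3. Supply 125 mL amber PETG bottles marked at half full, and freeze them tilted. PETG survives freezing and adsorbs less microcystin than many plastics. Freezing ruptures cells, so report total toxin.
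4. Put bottles on ice in the dark immediately, because anatoxin-a degrades in sunlight and at high pH. If your method calls for a preservative, supply it premeasured, with a separate bottle for microcystins if needed.
5. Ship in small foam coolers packed with frozen gel packs. Record arrival temperature, and flag anything above 10 °C.

Shipping will limit you. At an assumed $35 a parcel, eight rounds from fourteen lakes would cost nearly $4,000. I'd allow $600 for kits, $1,100 for about thirty parcels and $300 for urgent samples. Have nearby volunteers deliver on Mondays, and let distant ones share coolers. If that still falls short, hold routine samples frozen and ship monthly, checking your method's holding times, while sending bloom samples straight away.

Even Tuesday's results come too late for weekend swimmers, so agree with the county that visible scum triggers a same-day advisory. Microcystin test strips help at remote beaches, but say nothing about anatoxin-a.

On training day, have everyone put on gloves and collect, label and pack a real sample. Send them home with a laminated photo card and prepaid labels, and do a trial shipment from the farthest lake before the season starts.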